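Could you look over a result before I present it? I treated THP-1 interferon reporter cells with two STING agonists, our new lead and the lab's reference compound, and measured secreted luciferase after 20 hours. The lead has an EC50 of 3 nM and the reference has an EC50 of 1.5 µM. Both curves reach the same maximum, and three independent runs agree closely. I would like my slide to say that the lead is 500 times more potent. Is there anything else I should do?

For now, write "500-fold at 20 hours; the gap could be very different at other times." Luciferase accumulates, and a slow agonist can keep gaining apparent potency after a fast one has settled. That can move the ratio tenfold or more, however clean the curves look. Evidence on the size is limited, so measure it for your pair.

1. Run matched, full curves at 8 and 24 hours. Extend the dilutions 100-fold lower, and confirm that the early curves have both plateaus.
2. At each time, calculate R = EC50(reference) / EC50(lead). For each compound, calculate S = EC50(8 h) / EC50(24 h).
3. Test log(S_lead / S_reference) against zero across independent runs. If it differs, add times to see whether R levels off.
4. Compare onset by blotting phospho-STING over the first several hours, normalized to a loading control. Dose each compound at its own EC80, noting which time defined it.

If the shifts are similar, present one ratio for that window. Otherwise, show each ratio with its time, and call neither the true value.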